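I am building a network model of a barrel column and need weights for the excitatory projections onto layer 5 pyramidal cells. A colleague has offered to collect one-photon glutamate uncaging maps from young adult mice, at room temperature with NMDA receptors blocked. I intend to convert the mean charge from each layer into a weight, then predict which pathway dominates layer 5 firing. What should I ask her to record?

Ask for two maps per cell, with and without parvalbumin interneurons silenced. Uncaging recruits their inhibition, so ordinary maps omit about a third of the layer 2/3 and layer 4 input found under silencing, and your weights would inherit that layer-dependent shortfall. She should express eNpHR3.0 in PV-Cre mice and apply 593 nm light from 7 ms before until 60 ms after each flash. Silenced maps are not proven closer to real connectivity, since extra spikes could inflate them. Fit weights from each map, run both models, and report both predictions.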